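Dark cells might suggest that vesicles cannot deliver a fluorescent oligonucleotide. Yet ultracentrifuging a small preparation to remove free cargo can strip away nearly all its signal, probably because few vesicles are recovered. Whenever processing discards whatever carries an effect, the effect can seem absent.

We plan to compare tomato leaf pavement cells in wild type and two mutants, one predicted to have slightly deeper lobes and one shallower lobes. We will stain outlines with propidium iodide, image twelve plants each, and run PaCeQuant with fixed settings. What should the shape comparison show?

Segmentation, like the spin, decides what reaches the measurement. In Arabidopsis, PaCeQuant can understate lobing, probably by missing large, highly lobed cells. Suspect the same in tomato: the shallow-lobed mutant should separate, while the deep-lobed one may pass for wild type. The spin can be skipped, but cells must be outlined somehow, so check any null result on cells chosen independently of the software.

1. Overlay detected outlines on the images, counting missed or split cells per genotype.
2. Blind to genotype, trace every complete, in-focus cell touching each field's diagonal, collecting 60–100 per genotype in each of two or three replicates.
3. Compare area, circularity and solidity between methods, treating plants as replicates.
4. If detection depends on shape or the estimates disagree, report the traced values.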